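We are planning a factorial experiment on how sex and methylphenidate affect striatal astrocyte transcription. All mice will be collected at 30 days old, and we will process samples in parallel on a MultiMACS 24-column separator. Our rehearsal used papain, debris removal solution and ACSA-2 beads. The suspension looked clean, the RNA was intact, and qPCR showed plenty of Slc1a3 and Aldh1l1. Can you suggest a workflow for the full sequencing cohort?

The detail that matters is that 30-day-old striatum goes straight from debris removal to ACSA-2 beads. This tissue is actively myelinating, and its intact oligodendroglia stay in a clean-looking suspension. They can form about a third of the selected cells, probably because some express the bead antigen, ATP1B2. That holds however many columns you run, and strong astrocyte markers will not reveal it. Taking out O4-positive cells beforehand should move purity from around three-fifths to somewhat over four-fifths.

1. Start with about five mice per pool, and allow for ultra-low-input libraries. Dissociate, then clear debris and erythrocytes.
2. Prepare cold PBS containing 0.5% BSA. Keep incubations at 2–8°C and spins at 300 × g for 10 minutes.
3. Apply Fc block for 10 minutes, followed by anti-O4 beads at the supplier's dose for 15 minutes. Wash and spin.
4. Resuspend and pass through rinsed columns on the magnet, using the loading and wash volumes specified for your block. **Put a collection plate underneath, because the astrocytes are in the flow-through and washes.**
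5. Only now pellet those cells and add ACSA-2 beads, using 10 µL in 100 µL total for up to ten million cells. After 15 minutes, wash and spin.
6. Resuspend, capture on fresh columns, wash and elute. Repeat the capture, withdraw a staining sample, and pellet the remainder for lysis.

The purity figures are provisional, so rehearse again with half a suspension depleted and half undepleted. Count recovery and stain for ACSA-2, O4 and dead cells. Residual O4 staining much beyond 5–10% of live single cells calls for bead titration or another depletion.

Check all four experimental groups, because extra oligodendroglia in just one could create a false sex-by-drug interaction. Even after depletion, regard myelin and microglial genes as possible contamination until in situ hybridization shows them within astrocytes.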